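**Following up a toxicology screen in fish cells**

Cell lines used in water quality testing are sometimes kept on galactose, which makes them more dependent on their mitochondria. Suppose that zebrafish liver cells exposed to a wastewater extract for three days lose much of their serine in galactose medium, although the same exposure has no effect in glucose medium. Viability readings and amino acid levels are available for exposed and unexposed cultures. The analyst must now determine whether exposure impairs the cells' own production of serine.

The appropriate test is a short glucose pulse given at the end of the exposure. Labeling a component of the growth medium seems more natural, but carbon from galactose arrives slowly at 3-phosphoglycerate (3-PG), and little arrives from glutamine. Glucose reaches this precursor quickly, while an impairment that took days to develop can persist through the measurement.

Add a small volume of concentrated [U-¹³C₆]glucose directly to each well, with no medium change, using the lowest dose that labels 3-PG well in a pilot. Stop at least three wells per group at each of 10 and 30 minutes. Analyze 3-PG, phosphoserine and serine by mass spectrometry, correct for natural abundance, and express M+3 as a fraction of M+0 through M+3.

Inspect 3-PG first. When its labeling is ample and alike in both groups, reduced product labeling indicates a block beyond it. Otherwise, dividing by the 3-PG fraction gives a rough correction.

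Support for the method is slim, so verify the timing in fish cells and look for accumulated 3-PG and depleted products in unpulsed cultures. Defects that glucose corrects within minutes may go undetected.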